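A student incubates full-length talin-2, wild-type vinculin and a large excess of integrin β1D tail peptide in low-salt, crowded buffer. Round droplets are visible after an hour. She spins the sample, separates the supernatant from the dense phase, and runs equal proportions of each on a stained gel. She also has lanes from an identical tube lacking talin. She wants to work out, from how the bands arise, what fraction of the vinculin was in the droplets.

Vinculin reaches the pellet by joining droplets. Without another talin activator, forming those would require disrupting both of vinculin's head–tail contacts. Here excess β1D peptide condenses talin, and the droplets recruit wild-type vinculin, so the ordinary calculation applies.

With linear staining, the vinculin pellet band P and supernatant band S are proportional to their amounts. Their sum represents the total, making the pelleted fraction P/(P + S). Subtract the same fraction from the talin-free tube to allow approximately for aggregates and residual liquid. The remainder estimates the fraction in droplets.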